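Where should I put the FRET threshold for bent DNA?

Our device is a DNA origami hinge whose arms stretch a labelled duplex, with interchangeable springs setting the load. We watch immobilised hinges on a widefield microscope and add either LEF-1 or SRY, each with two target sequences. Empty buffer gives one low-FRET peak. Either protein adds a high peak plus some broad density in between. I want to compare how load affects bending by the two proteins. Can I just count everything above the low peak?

That threshold assumes everything new is bent DNA. Intermediate density can also arise only when protein and origami are both present, so a clean buffer control does not settle it.

1. Run the decisive control by taking away the hinge. Measure each labelled duplex with and without each protein, keeping buffer, concentrations and molecule selection the same as on the hinge. This locates the true unbent and bent peaks for each pairing.

2. Measure a hinge with its spring connection cut, which keeps the carrier but removes the load.

3. Compare the middle density everywhere. Call it background only if it is missing from the duplexes yet persists across loads, sequences and proteins on hinges, including the cut one. Position alone is no guide, because real bent complexes can have middling FRET.

4. If it qualifies, fit protein-free histograms with one Gaussian. Fit hinge-plus-protein histograms with unbent and bent Gaussians and a middle one of fixed area, chosen from normalised histograms whose outer peaks are well apart. Dropping this component can distort the others, and freeing it lets it swallow real signal.

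5. Calculate f = A_bent/(A_bent + A_unbent). Counting a background fraction m as bent adds m(1 − f), so a hypothetical 10% background would turn 10% bending into 19%. The error is greatest where bending is rare, so your threshold would flatten the load dependence.

6. Confirm that one area gives acceptable residuals throughout, and that your protein comparison survives varying it plausibly. Report the component and controls without calling it a bending state.

If the density also shows up on duplexes, or changes systematically with load or added factors, do not fix it. Consider dye effects, a real intermediate, or exchange with dwell times around or below your exposure time. The background's cause is unknown, so establish whether your hinge has it at all.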